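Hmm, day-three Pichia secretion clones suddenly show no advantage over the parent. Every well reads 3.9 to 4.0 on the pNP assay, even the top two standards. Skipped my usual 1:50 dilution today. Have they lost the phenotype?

There is no reason to think so yet, because your assay is almost certainly saturated. An absorbance of 3.9 to 4.0 is the ceiling of most plate readers, and the top two standards reading alike shows that it cannot distinguish concentrations up there. Skipping the 1:50 dilution would put both parent and clones off scale.

Rerun the same supernatants at 1:50, with 1:25, 1:100 and 1:200 alongside, in duplicate with your usual incubation time. Include the parent, a medium blank and fresh standards. Use readings within the linear range, typically about 0.1 to 1.0, and check that doubling the dilution halves the blank-corrected signal. Then normalize to culture OD600. Diluting the finished plate won't reliably rescue it, since the undiluted enzyme may have exhausted the substrate.

Your top standards shouldn't depend on the sample dilution, so if they normally read on scale, check whether they also missed a dilution step. If even the blank is high, make fresh substrate, as it may have hydrolysed or picked up enzyme.

Keep the supernatants cold until then, or sample the cultures again if you have discarded them. Only if the clones still match the parent within the linear range would I restreak from frozen stocks and repeat the expression.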